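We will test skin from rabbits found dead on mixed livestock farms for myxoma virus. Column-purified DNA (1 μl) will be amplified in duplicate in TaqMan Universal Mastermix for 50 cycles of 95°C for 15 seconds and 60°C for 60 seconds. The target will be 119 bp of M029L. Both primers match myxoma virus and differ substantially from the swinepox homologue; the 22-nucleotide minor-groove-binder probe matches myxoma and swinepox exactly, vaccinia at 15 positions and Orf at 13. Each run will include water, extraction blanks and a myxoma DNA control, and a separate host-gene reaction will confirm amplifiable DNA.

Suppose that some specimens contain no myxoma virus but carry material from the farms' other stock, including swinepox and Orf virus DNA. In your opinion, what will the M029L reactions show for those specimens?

If I imagine one of these specimens giving a false positive while every control behaves, my first suspect is swinepox. The probe matches it exactly, and neither the blanks, the myxoma control nor the host reaction tests for cross-reactivity. But a hydrolysis probe gives a rising signal only when its target is amplified. Probe binding to the starting swinepox DNA would produce far too little fluorescence to matter. Both primers would have to bind and extend, and both differ substantially from that sequence.

Could 50 cycles let a rare mispriming event through? Once both primer sequences were incorporated into a product, it would amplify efficiently and the probe would detect it. That would be a serious concern with only one or two internal mismatches. With substantial differences in both primers at 60°C, it requires two very inefficient events, and incidental material on rabbit skin is unlikely to supply the enormous template load needed. Orf is even less plausible, because nine mismatches in 22 bases should prevent the probe from binding even if something were amplified. Vaccinia, with seven, should fail for the same reason.

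The other route I can trace back is real myxoma DNA transferred between carcasses during sampling, before the extraction blanks enter the process. Lesions carry abundant virus, so shared blades could cause it. Fresh instruments and gloves for each rabbit make that unlikely, and it would be a handling error unrelated to the livestock viruses.

I therefore expect these specimens to be negative for M029L in both duplicates, with no amplification curve or Ct, while the host gene and myxoma control amplify normally. The primers provide the discrimination against swinepox despite the shared probe sequence. Running concentrated swinepox DNA once would document that specificity, but I see no reason to redesign the assay.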